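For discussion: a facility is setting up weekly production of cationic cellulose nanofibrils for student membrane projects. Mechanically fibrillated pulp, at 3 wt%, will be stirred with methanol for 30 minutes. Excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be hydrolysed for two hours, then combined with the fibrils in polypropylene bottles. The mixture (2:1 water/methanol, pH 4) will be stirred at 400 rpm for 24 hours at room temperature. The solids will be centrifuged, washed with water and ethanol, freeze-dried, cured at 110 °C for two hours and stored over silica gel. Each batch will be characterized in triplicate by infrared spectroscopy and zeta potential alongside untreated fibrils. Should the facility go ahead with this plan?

The product will be cationic only if the silane stays on the fibrils until it is cured, so what holds it there during washing? At pH 4 the methoxy groups hydrolyse readily, but the resulting silanols condense slowly. That suits a process in which the solution is dried onto a surface and baked. In this plan, water and ethanol come before any drying or heat.

After a day at room temperature, much of the silane is probably still monomer or small oligomers, loosely adsorbed. Unoxidized pulp offers little negative charge to retain them, and ethanol will disrupt association between the octadecyl chains. Most of the reagent could thus be poured away with the washes, however large the excess, leaving little to cure.

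Raising the pH speeds condensation and should let a poorly soluble siloxane coating form before washing. Some aggregates may form too, but students need retained charge more than a perfectly even coating.

I would change the hydrolysis and the 24-hour reaction to about pH 8, using dilute sodium hydroxide. Before scheduling weekly batches, I would take one through the full washes and cure, and require clear alkyl bands and a positive zeta potential.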